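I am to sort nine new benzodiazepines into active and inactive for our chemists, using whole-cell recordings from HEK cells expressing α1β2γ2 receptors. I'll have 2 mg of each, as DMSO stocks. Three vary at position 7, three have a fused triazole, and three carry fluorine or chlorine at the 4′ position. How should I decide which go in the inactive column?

Whatever I record will lump together everything that a molecule does to the channel. Lumped measurements lose a strong effect when the remaining contributions stay still or pull against it. Kidney cells lacking Rac1 are like that: their contraction regulator RhoA is overactive just before division, yet an extract of all phases together looks normal.

My vulnerable component is potentiation at the benzodiazepine site. Inhibition at another site could flatten it, and I'd wrongly tell the chemists that their substitution had removed activity. The 4′-halogenated three are the likeliest cases, although cancellation is only inferred, and from few compounds.

I can't fractionate a current, but I can block one contribution. Every flat or inhibitory compound will get full curves, 1–3000 nM at GABA EC10, with and without pre-applied 3 µM flumazenil. I'll collect four independent experiments, correct for rundown, and look for currents sinking below the GABA-plus-flumazenil response. Only compounds flat both ways get entered, as "no detectable modulation".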